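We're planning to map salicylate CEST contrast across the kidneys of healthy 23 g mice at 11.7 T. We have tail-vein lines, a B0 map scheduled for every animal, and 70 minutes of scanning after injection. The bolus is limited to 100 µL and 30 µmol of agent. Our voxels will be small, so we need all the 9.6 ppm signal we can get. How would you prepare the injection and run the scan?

Most people would worry first about field inhomogeneity in the abdomen, but your B0 maps will show where that affects the images.

I would think harder about spending a fixed number of molecules at a site remote from the one you measure. Under that constraint, the fraction that arrives can count for more than whether each molecule starts out detectable. A precursor is a serious candidate provided that the body converts it well before the signal is due to peak.

Sodium salicylate is the natural pick because it already carries the phenolic proton. Aspirin acquires that proton within minutes through esterase action, however, while kidney contrast takes half an hour to build. Passing it over could forfeit about two thirds of your signal.

I'd use aspirin DL-lysine. Expect a quicker rise and approximately 15% contrast, where equimolar sodium salicylate gives about 5%. Those values are provisional, and the suggestion that weaker albumin binding helps delivery has not been tested.

Dissolve it just before use in sterile water at 300 mM, about 98 mg/mL. Your 100 µL will supply roughly 240 mg/kg of aspirin, so establish that this is tolerated. Acquire unsaturated references and baselines at ±9.6 ppm, with 6 µT saturation for 3 seconds and a 10-second repetition time. Inject, then alternate the offsets for 60–70 minutes. Calculate 1 − Mz(+9.6 ppm)/M0, the fractional loss from the unsaturated signal, subtract its baseline mean, and build your maps around the peak at 30–40 minutes.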